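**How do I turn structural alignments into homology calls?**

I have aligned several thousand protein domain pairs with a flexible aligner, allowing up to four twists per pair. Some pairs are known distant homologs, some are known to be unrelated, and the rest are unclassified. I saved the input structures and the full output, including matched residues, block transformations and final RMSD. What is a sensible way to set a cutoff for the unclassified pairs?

**Best answer**

Most people would threshold the final RMSD against alignment length, but that RMSD flatters unrelated pairs. Almost any two proteins have some similar short pieces. Once each piece can move separately, a wrong overall arrangement costs very little, and your two classes overlap more. A four-twist limit does not cure this, and neither does a twist penalty.

Let the aligner decide which residues correspond, then measure the fit with each domain held rigid:

1. Extract the N matched pairs. If the program finishes by adding residues under a rigid distance cutoff, use the earlier list where available, as that stage changes both length and RMSD.
2. Ignore the block transformations and take the Cα positions from your input files. This is the step that matters most.
3. Center each matched set on its own centroid to get column vectors aᵢ and bᵢ.
4. Build H = Σ bᵢaᵢᵀ and compute the singular value decomposition H = USVᵀ. The rotation is R = V diag(1, 1, det(VUᵀ)) Uᵀ.
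5. Compute RMSD = √(Σ‖aᵢ − Rbᵢ‖²/N) with outlier rejection off. Badly fitting matches help expose unrelated pairs. Expect values generally above the twisted RMSD for the same residues.
6. Define s = RMSD − mN, with low scores favoring homology. On labeled training pairs, pick the m and cutoff that exclude the most negatives at your target sensitivity, perhaps 90%.
7. For a p-value, confirm that scores of random unrelated pairs are roughly normal, then take Φ((s − μ)/σ) using their mean and standard deviation.

How much you gain is uncertain, so compare true negative rates for both RMSDs at equal sensitivity on held-out superfamilies. Report hard decoys apart from the easier random pairs. Inspect possible relatives with large hinge motions, scoring their domains separately if needed, and do not assume the cutoff rejects unrelated proteins that share a fold.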